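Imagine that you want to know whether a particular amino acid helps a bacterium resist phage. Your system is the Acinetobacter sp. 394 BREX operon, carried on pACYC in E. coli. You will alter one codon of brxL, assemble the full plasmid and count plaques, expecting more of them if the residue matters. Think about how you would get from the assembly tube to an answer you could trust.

Most of you would reach for DH10B and sequence the altered codon. But with this operon, practically every colony from that strain can carry an inactivating mutation somewhere else. You would see about a hundred times more plaques and blame a residue that may be entirely innocent. Send the assembly straight into a strain known to maintain the active system, which here means ER2683, and you can recover intact copies. Then read the entire plasmid from several colonies. Attribute a loss of protection to your codon only once you know that it is the sole change.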